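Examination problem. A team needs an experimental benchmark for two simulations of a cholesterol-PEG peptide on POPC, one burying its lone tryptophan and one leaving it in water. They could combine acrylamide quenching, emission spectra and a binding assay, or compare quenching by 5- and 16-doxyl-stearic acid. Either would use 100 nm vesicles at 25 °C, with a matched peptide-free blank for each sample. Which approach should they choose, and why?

Model answer. Background from vesicle scattering is the familiar objection to both, but the matched blanks allow it to be subtracted.

The approaches differ in that one depends on knowing the whereabouts of a mobile sensor. Where a signal arises from close encounters, a sensor's excursions can matter more than its average location, and interpreting the signal by that average misplaces the target.

The 16-doxyl group is such a sensor. It is credited with reporting from the core, but probably also visits the interface. A water-exposed tryptophan could thus appear buried, leading the team to endorse the wrong simulation.

They should choose the combined measurements. With anchored peptides, a surface tryptophan can respond to 16-doxyl and not to 5-doxyl. The silence of 5-doxyl is not fully explained, and no depth should be calculated from the pattern.

Acrylamide tests contact with water directly. They should excite at 290 nm and plot unquenched over quenched intensity against acrylamide concentration, with and without vesicles, including an untagged control. The slope should collapse on burial, whereas a surface residue may retain around 60–100% of it. The spectra should agree, becoming bluer and brighter for burial or remaining near 350 nm for exposure. Since peptide left in solution would mimic exposure, they must also show binding, for example by a saturable change in the excitation ratio of di-8-ANEPPS-labelled vesicles. Binding with accessibility supports the exposed model, while strong protection with a blue shift supports the buried one.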